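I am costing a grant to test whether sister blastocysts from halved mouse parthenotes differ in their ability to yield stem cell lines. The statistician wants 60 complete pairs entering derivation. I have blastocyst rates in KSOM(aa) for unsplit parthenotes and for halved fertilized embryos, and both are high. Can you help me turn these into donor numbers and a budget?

People usually budget from the nearest available rate, but both of yours may be far too optimistic. Parthenote halves can mostly fail in KSOM(aa) where those groups thrive, leaving little to derive from. Fund a pilot first, giving about 25 halved parthenotes each to SAGE 1-Step and another commercial single-step human IVF medium. Take the lower confidence limit of the chosen medium's two-blastocyst fraction, and multiply by your diploid cleavage, pair survival and recovery fractions. Divide 60 by that product for oocytes, then convert to donors. Evidence for this failure is thin, so measure locally.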